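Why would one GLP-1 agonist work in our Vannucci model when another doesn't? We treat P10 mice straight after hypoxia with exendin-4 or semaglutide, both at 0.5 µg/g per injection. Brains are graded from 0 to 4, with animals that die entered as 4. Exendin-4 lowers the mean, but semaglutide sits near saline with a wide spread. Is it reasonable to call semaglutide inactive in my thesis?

Calling it inactive could mistake a harmful dose for an ineffective drug. In injured pups, that much semaglutide can cause prolonged hypoglycaemia and deaths where exendin-4 does not. Low glucose aggravates the lesion, and each death adds a 4 to your mean.

Start by reporting mortality and survivor scores alongside the overall mean. Then check blood glucose in injured pups from every arm, at baseline and 30 minutes, 2 hours and 24 hours after dosing.

If it falls, give 2 mg/g glucose orally and recheck, supplementing further as needed. Compare saline, your present dose and a single lower dose, say 0.25 µg/g, each with and without glucose. Protection that appears at the present dose only with supplementation, judged against saline plus glucose, points to masking. Log temperatures back in the nest, because cooling can flatter a drug.

This explanation is probable but unproven, which is why those controls matter. Should glucose hold steady, look into exposure, timing and power, using brain cAMP as an indirect check of engagement.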